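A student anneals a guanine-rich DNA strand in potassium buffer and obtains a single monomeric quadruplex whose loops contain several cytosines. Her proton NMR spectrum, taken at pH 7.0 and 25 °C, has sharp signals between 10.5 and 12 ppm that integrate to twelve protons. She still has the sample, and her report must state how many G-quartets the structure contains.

**1. Do twelve imino protons establish three quartets?**

No. Loop cytosines can form C•C pairs on an outer quartet. Pairing raises their pKa, so they may exchange between protonated and neutral forms near pH 7. Exchange over microseconds to milliseconds can broaden all four neighboring iminos into the baseline, leaving twelve from a four-quartet fold. Cooling may not slow the loops enough to recover them.

**2. What should she measure next?**

She should titrate the same folded sample at 25 °C, recording near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. She must not reanneal, since that can change the conformers present. Where imino intensity is fullest, probably below pH 6, the quartet count is A/(4a). Here A is the total Hoogsteen imino area and a is the average area of a resolved single proton.

**3. If sixteen protons appear in acid, are there four quartets at pH 7?**

That follows only if the fold survived. A persistent aromatic fingerprint supports this, whereas a new set of peaks suggests refolding. Evidence for the exchange effect is limited, so she should confirm each quartet through cyclic H1–H8 NOEs.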